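An electrophysiologist naturally assumes that a fluorescent tag merely shows where a light-driven pump is. Yet attaching one directly can abolish the pump's current, possibly by hindering its operation or surface delivery, so a good pump looks dead.

In yeast dependent on the enfeebled kinase dbf2-2, an inducible destruction tag kills even while uninduced. It probably lowers the remaining activity below what survival requires. In both cases, the attachment helps determine whether an activity clears a threshold.

Exercise.

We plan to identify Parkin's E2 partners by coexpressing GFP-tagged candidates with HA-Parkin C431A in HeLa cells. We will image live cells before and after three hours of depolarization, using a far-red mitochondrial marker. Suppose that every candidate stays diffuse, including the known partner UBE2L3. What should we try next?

Solution. These negatives come from one tagging scheme, and another could shift weak interactions across the detection threshold. The diffuse E2 resembles the silent pump, so discarding it would lose a true partner. Unlike those cases, though, we want a tag that interferes, by adding contacts.

Dead Parkin cannot generate extra docking sites, and accumulates poorly with HA. Self-associating tags, even dimeric GST, restore recruitment, probably through multivalent phospho-ubiquitin binding. Clustering also traps brief E2 encounters.

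Coexpress oligomeric Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green, retaining the E2's catalytic cysteine. Measure the fraction of green signal on mitochondria before and after depolarization. Azami-Green alone and binding-defective UBE2L3 F63R should stay unrecruited. Confirm hits by ubiquitinating isolated damaged mitochondria with active Parkin.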